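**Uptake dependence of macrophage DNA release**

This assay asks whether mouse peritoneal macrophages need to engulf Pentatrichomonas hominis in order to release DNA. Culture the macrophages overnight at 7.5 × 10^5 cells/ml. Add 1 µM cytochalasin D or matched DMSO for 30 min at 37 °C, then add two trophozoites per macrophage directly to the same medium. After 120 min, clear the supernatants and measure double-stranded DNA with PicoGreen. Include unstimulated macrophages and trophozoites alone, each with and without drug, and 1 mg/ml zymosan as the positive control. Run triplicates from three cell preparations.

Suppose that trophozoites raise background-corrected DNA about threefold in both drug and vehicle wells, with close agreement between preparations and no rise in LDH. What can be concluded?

Let's start with what a cytochalasin block relies on. It is usually applied to particles such as beads, yeast and bacteria, whose engulfment requires the macrophage to build an actin cup. Our target is a swimming eukaryote, but it is large enough to need extensive actin remodelling and is not known to force its own way into cells. The drug also reaches the parasite, but flagella run on microtubules, so encounters should continue, and the undiminished response suggests that they do.

Could the drug simply have failed? We use 1 µM, an ordinarily effective concentration for large targets, and never wash it out, which matters because its action is reversible. Some uptake may remain, but to explain an unchanged response, uptake would have to be almost unaffected or the residue would have to saturate DNA release. Neither is likely, although counting internalized trophozoites would confirm the block.

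We should also remember that, unlike a bead, this target contains DNA. Trophozoite-only wells cover spontaneous and drug-induced leakage, but not killing by macrophages. Flat LDH argues against substantial lysis, particularly of macrophages, and the much smaller parasite genome makes a minor amount of parasite death a weak explanation.

We can reasonably conclude that the DNA release is insensitive to 1 µM cytochalasin D and most likely does not require engulfment or reflect gross lysis. Surface contact or a secreted product could be the trigger. Calling the material extracellular traps would additionally require imaging of DNA with histones or other trap proteins.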